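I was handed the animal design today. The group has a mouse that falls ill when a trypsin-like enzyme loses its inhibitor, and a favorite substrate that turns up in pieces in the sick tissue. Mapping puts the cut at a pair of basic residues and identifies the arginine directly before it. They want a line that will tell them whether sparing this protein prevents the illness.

I need to stop the cut while keeping the protein working. I'll therefore make that arginine a glutamine and leave its partner, unless tissue blots later show substantial cutting. Taking both as insurance could gain little and leave me with effectively a knockout, even with normal expression, localization and dimers.

Evidence for this choice is narrow, so I'll compare survival, histology and organ function in otherwise normal homozygotes, wild types and both knockouts. If mine look substrate-null, I can't test rescue. If they look protease-null, ordinary cleavage probably matters.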